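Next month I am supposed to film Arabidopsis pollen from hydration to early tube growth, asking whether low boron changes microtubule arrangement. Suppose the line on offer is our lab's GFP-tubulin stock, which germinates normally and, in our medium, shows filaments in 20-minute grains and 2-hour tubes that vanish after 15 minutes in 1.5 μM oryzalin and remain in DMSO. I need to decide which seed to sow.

Tubulin fusions often give just a diffuse glow in Arabidopsis grains, and that would send me to the MAP4 microtubule-binding domain reporter, mCherry-MBD. But different labs get different outcomes, which is why the deciding check is for oryzalin-sensitive filaments in one's own pollen. This stock has them at both stages I need, with the solvent control in place. Switching would cost months and answer nothing extra. I'll sow our GFP-tubulin seed and film normal and low-boron samples side by side.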